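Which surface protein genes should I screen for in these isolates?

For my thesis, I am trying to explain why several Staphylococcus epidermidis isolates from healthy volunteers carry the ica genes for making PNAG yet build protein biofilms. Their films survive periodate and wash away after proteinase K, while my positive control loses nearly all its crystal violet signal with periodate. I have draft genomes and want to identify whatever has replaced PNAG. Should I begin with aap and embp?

Treat the films with dispersin B before searching the genomes, because you have not yet shown that anything replaced PNAG. This enzyme cuts the PNAG chain. Periodate can leave PNAG-dependent S. epidermidis films attached, likely because opening sugar rings does not by itself break that chain. It can do so on the very plate where it removes a positive control. Your protease result is compatible with a matrix that requires both components.

Here is how to settle it.

1. Regrow the isolates as before, adding strains known to be dependent on and independent of PNAG. Wash the films, which must stain well above background.
2. Give separate replicate wells dispersin B (20 µg/ml, 30°C, 30 minutes) or proteinase K (100 µg/ml in 20 mM Tris with 100 mM NaCl, pH 7.5, 37°C, two hours). Pair every treatment with its buffer.
3. Run periodate alongside them (10 mM in 50 mM acetate, pH 4.5, 37°C, two hours). Experience is mixed, with some labs finding every film sensitive, so check your own for blot-positive isolates that dispersin B removes and periodate spares.
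4. Stain, correct for blanks, and take 100 × (1 − treated/control) as percentage removal. Use replicate spread and the references to decide what counts.
5. For the blot, boil equal cell quantities for five minutes in 0.5 M EDTA. Digest the supernatant with proteinase K, spot it, and probe with anti-PNAG antibody. Carrying ica is no proof of production.

Search for a replacement in blot-negative isolates that respond only to the protease. If such an isolate is blot-positive, it makes PNAG with no demonstrated structural role. Those responding to both enzymes are mixed, so their proteins work alongside PNAG. Response to dispersin B alone means PNAG dependence. Periodate sensitivity without either PNAG result hints at a different carbohydrate, and no response leaves the question open.

Until then, write "protein contributes; PNAG undetermined, possibly mixed".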